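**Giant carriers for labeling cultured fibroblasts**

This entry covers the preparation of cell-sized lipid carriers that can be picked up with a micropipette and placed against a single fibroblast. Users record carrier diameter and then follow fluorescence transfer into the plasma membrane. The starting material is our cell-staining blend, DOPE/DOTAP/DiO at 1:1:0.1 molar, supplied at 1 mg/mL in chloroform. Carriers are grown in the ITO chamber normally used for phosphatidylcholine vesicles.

1. Deposit 15 µL on nitrogen-plasma-cleaned slides and apply vacuum for 15 minutes to remove solvent.
2. Close the chamber around a 1 mm spacer and add 150 mM sucrose, which later helps the carriers sink.
3. **Electroform for three hours with the chamber at 3 ± 1 °C.** This step decides success. At this loading, the stain promotes nonlamellar structures from roughly room temperature upward, probably tying adjacent bilayers together. Chilling keeps the blend lamellar. Benchtop swelling yields virtually no carriers, even with treated slides and a stronger field.
4. Increase the amplitude from the DOPC setting across cold preparations. Record diameters too, because colder swelling with stronger, faster fields may reduce size.
5. Treat the viewing glass with 1 mg/mL avidin for 10 minutes and rinse, to limit sticking.
6. Let the carriers settle in osmotically matched glucose for 30 minutes at 20 °C, since finished vesicles tolerate room temperature. If the glass stays empty, check step 3 first.

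This recipe is empirical. Culture medium has about twice the osmolarity of this sucrose, so recheck yield if you adjust the sugar to match it.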